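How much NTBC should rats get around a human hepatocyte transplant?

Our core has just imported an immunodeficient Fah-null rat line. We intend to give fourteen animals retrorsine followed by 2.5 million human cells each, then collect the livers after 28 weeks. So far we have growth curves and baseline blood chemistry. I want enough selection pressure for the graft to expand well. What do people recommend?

Most people would pull the drug and restart it once weight drops. That works in mice, but rat weight tracks liver damage too loosely for timely rescue. Use a preset rotation, beginning the week before cells go in: one week on 0.2 mg/L, four days on 5 mg/L, until harvest. Don't chase extra selection because they look fine, as nine-day stretches can halve your cohort. Do step in sooner for weight loss or illness. The recipe isn't widely validated, so confirm beforehand that ungrafted rats show raised enzymes yet tolerate several rounds.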